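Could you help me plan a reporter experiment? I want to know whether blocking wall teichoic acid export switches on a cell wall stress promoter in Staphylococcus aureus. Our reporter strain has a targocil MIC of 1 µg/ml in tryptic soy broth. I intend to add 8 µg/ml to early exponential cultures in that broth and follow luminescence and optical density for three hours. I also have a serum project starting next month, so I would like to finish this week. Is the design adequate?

Yes, it is. A broth MIC becomes a poor guide when it is carried over to different conditions, such as non-dividing cells in human serum. There, targocil can leave teichoic acid elevated at very high doses, and growth cannot tell you whether the drug is acting. That situation calls for comparing inhibitors and measuring the polymer.

Your cells will be dividing in the same broth in which you measured this strain's MIC. The potency applies, and your density readings will show the drug acting. Go ahead with targocil as planned.

1. Split an early exponential culture into targocil and matched solvent groups.
2. Include a known inducer of your promoter as a positive control, and medium-only wells as blanks.
3. Read luminescence and density every ten minutes, checking that treated cultures slow relative to the solvent group.
4. Subtract blanks, divide luminescence by density, and express treated values relative to solvent values at each time.
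5. Repeat with independent cultures on three days.

You do not need extra inhibitors or wall extractions to answer this question.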